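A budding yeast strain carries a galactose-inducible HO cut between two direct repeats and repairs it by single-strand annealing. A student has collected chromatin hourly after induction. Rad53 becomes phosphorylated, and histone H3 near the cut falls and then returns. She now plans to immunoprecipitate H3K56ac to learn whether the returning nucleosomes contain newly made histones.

Let A be the acetylated fraction of local H3. In a simple model, marked histones arrive at rate d and lose the mark with rate constant k, so A changes at rate d − kA. When removal is fast, A stays near d/k, which can be tiny despite substantial deposition.

Sirtuins appear to act this quickly at a repaired break, even with the checkpoint active. Her existing samples will therefore probably give a flat trace. To see deposition, she must lower k.

She should grow parallel cultures with and without 25 mM nicotinamide, a sirtuin inhibitor, present from before reassembly through the last sample. In both, she should follow cutting, repair and Rad53, sampling closely as the repair product appears, because even the protected signal fades.

Her proxy for A is R = (H3K56ac IP/input)/(H3 IP/input), compared with its uncut value and plotted separately for a site 0.6 kb from the break and an uncut locus. A brief rise confined to the treated break supports deposition followed by removal. The evidence for fast removal is narrow and indirect, and this comparison does not measure k.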